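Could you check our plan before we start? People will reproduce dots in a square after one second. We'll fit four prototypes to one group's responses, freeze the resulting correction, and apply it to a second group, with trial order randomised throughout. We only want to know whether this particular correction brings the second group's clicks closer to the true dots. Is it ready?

Overfitting would be most people's objection, but your separate test group answers it. You are also imposing a count, and fitted parameters do soak up whatever a model leaves out. Four prototypes, even placed at corners, can merge and mislocate graded attractors near edges and vertices. Anyone counting those needs serial reproduction, with viewing time and smoothing specified.

Your fit may well suffer this distortion. It could only mislead you, however, if you read the prototypes as a map of memory. You are scoring a fixed correction against known positions, so its imperfections are included in what you measure.

Run it as written. Calculate each test participant's mean error with and without correction, and report the paired difference and confidence interval.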